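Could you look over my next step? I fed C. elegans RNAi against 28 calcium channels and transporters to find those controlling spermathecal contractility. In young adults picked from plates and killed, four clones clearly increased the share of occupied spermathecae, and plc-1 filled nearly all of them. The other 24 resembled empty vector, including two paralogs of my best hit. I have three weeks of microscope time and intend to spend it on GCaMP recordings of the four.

Give a good part of those weeks to the 24, starting with the two paralogs. Normal occupancy is compatible with most transits failing once the worm cannot move. Locomotion may help empty a feeble spermatheca, although that is unproven and nobody knows how many genes behave this way.

First, get empty vector animals transiting reliably on 5% agarose pads with 0.05 µm polystyrene beads. Next, collect five first ovulations per knockdown, taking a frame every second until the embryo leaves or 30 minutes pass. DIC should be enough, with GCaMP adding calcium information. Five movies will nearly always catch a defect affecting most transits, but can miss milder ones. Any oddity earns at least ten.

Note whether each embryo exits, slips backward, or remains with the valve shut or open. Use Fisher's exact test on failures versus controls, and compare entry, dwell and exit times too.

After the paralogs, move to pathway partners of your hits. Whatever you cannot film stays listed as unresolved. Discard only genes that pass both assays, remembering that RNAi can be incomplete, and describe additional hits as defective under immobilization.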